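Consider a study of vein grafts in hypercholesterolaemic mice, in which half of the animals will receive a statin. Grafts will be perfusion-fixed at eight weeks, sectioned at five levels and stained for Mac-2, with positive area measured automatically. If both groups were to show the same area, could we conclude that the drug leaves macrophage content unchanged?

The inference equates a whole population with the part that answers to one test. Where responsiveness varies, different totals can give identical readings. R-loops, which are RNA–DNA hybrids with a displaced strand, are often measured by what an enzyme digests away. Some resist, probably because that strand folds very stably, so the undercount varies with sequence.

The unresponsive members here would be macrophages without galectin-3, the Mac-2 antigen. In arterial plaques, the positive share declines with progression and increases under statin treatment. In grafts this is only a suspicion, but if the share doubled, equal staining would conceal a halving of macrophage content.

Because Mac-2 can label a changing subset, we could claim only that Mac-2-positive area was unchanged, leaving the total undetermined. To resolve it, co-stain three to five spare sections per graft for CD68, galectin-3 and nuclei. Take the total from CD68 across the whole lesion. Then report the fraction of CD68-positive cells carrying galectin-3 for each animal, and check whether it differs between groups.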